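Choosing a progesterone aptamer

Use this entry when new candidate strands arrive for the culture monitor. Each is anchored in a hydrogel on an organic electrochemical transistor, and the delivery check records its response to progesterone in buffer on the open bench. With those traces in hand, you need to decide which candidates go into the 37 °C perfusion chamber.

1. Retain candidates with flat traces. Uncharged progesterone registers by reshaping the aptamer, so a prefolded strand binds invisibly.
2. Titrate each in chamber medium at 21, 25, 30 and 37 °C, in triplicate beside a nonbinding strand. Temperature shifts the starting fold, so responses can appear, vanish or reverse.
3. Select for reproducible dose dependence around 37 °C. Falling output is as usable as rising output.
4. Fit signed output change against concentration at 37 °C with S = Smax·c/(K + c), because even the direction of a bench curve may not transfer.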